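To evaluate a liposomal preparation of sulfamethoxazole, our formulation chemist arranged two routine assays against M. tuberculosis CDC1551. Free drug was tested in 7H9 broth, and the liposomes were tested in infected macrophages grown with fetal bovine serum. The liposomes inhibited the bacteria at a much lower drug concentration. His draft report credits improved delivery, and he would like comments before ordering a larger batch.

Such gaps can arise when bacteria move from B12-free broth into cells that evidently provide the vitamin. CDC1551 lacks functional MetH, and B12 turns down its substitute methionine synthase, MetE. The inferred folate trap makes even unencapsulated sulfonamide far more potent. Determine both preparations' MICs in plain broth, with 1 µM B12, and with B12 plus 1 mM methionine as a starvation control. Include drug-free growth controls and a MetH-intact strain. Credit the liposomes only if they outperform free drug under matching conditions, including in the same macrophages.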